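Large, dye-filled bodies in a live Tetrahymena are easily taken for endosomes, the cell's normal sorting compartments. Yet cells containing them grow more common with time under the coverslip, possibly from stress, so microscopists use fresh mounts and reject affected cells. A specimen that stays alive during preparation can acquire the features that are later recorded.

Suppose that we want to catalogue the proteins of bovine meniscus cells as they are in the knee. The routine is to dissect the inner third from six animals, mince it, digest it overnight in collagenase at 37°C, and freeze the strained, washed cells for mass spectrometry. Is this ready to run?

These cells also live through their preparation, with hours in which to react. The digest is their coverslip, and any newly made stress proteins would enter our catalogue as normal residents. We can't reject affected cells from a pooled lysate, so the reaction has to be prevented.

In articular cartilage, where this distortion is known, light fixation before digestion still allows cell release and about 7,000 quantified proteins. Speed and translation inhibitors leave signalling and degradation running. Meniscus probably has the same problem, but needs a pilot first.

1. Halve fresh, minced tissue from several animals.
2. Fix one half in 0.1% paraformaldehyde for 2 hours at 4°C, and wash in PBS.
3. Digest both at 37°C, in 0.1% pronase for an hour and then 0.1% type I collagenase overnight.
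4. Give the other half's released cells the same fixation.
5. Adopt fixing first if it lowers stress proteins such as HMOX1 while giving adequate yield and coverage.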